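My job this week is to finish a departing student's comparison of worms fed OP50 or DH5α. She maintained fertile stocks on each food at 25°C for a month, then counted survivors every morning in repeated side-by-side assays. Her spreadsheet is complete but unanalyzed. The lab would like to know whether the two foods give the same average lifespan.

First I will commit to an early-weighted Wilcoxon test: `survdiff(Surv(day, dead) ~ food + strata(assay), data = counts, rho = 1)` in R. At 25°C, diet mainly changes how many young adults die, and the survival curves come together later. Logrank lets those later deaths dilute the contrast, so it could miss nearly two days of mean lifespan. I will report it as secondary.

Whether I can write "the same" depends on the confidence interval around the difference in Kaplan-Meier means. An unimpressive logrank p-value puts no limit on that difference.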